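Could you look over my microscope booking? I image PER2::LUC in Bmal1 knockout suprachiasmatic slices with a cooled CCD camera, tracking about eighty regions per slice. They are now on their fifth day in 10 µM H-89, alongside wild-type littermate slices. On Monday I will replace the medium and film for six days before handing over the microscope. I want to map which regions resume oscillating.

Filming after one medium replacement is standard, but it could give you a map of falsely unrecoverable regions. Knockout slices generally need two washouts, although H-89 is reversible and wild types resume at once.

Extend your booking by at least a week. After the six days, move every slice into fresh drug-free medium with luciferin again, realign your regions, and keep filming. Make a map for each washout, counting only repeated peaks. Support for this pattern is thin, so compare the two maps before calling any region permanently silent.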